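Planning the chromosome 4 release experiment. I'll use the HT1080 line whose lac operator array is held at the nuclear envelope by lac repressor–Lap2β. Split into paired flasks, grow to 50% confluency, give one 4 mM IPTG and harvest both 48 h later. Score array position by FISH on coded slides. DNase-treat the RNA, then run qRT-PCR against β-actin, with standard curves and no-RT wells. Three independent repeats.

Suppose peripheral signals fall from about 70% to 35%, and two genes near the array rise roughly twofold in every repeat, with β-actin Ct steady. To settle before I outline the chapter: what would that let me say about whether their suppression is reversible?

Let's follow a cell after we add IPTG. The compound enters, binds lac repressor and weakens its grip on the operators. The array need not move immediately, because large changes in chromosome position come most easily as the nucleus reassembles after mitosis. Over 48 hours, HT1080 cells have time for roughly one or two divisions and for new transcripts to accumulate. IPTG is not appreciably metabolised, so the tether stays released until harvest, and our FISH confirms the move.

Could two days in 4 mM IPTG raise these genes by itself? Human cells have no native lac system, and millimolar IPTG is generally well tolerated. It adds only about 1% to the medium's osmolarity. We would need it to double two genes that happen to lie beside the array while leaving β-actin steady, which is much less likely than an effect of release. Treating the array line without the fusion would check this, but the interpretation needn't wait for it.

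Our cell also gets crowded, starting from 50% confluency. That could slow repositioning, but its paired control experiences the same crowding, and the fall from 70% to 35% shows that enough cells moved.

So we can say that suppression of these two genes is reversible: releasing the tether shifts the locus inward and raises their expression about twofold within 48 hours. Their reduced expression therefore depends on continued tethering. To call the recovery complete, we would also need to compare these levels with those in the untethered parental line.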